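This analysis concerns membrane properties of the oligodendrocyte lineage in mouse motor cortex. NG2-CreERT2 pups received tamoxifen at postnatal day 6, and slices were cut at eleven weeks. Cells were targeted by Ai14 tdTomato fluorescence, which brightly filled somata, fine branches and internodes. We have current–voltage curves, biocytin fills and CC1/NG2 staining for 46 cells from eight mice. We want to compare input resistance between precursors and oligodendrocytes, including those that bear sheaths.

Targeting by fluorescence distorts a sample when visibility depends on stage. That is a concern with native GCaMP3 in NG2-CreERT2 mice, where maturing cells dim and recordings favor premyelinating cells. Here the targeting signal was tdTomato, and it was bright even in internodes. Myelinating cells were available to the pipette, so we will use conventional staging and analysis.

1. We will assign NG2+/CC1− cells with rectifying curves and sodium currents to the precursor group.
2. We will assign CC1+/NG2− cells with linear curves to the oligodendrocyte group, describing them as myelinating wherever the existing fills show attached sheaths.
3. We will calculate input resistance as the voltage change divided by the steady-state current change, using the same small step for every cell.
4. We will compare log input resistance in a mixed model, with group as a fixed effect and mouse as a random intercept.

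The report will give the ratio between groups and its 95% confidence interval. No additional visibility control or relabeling of the oligodendrocyte group is needed.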